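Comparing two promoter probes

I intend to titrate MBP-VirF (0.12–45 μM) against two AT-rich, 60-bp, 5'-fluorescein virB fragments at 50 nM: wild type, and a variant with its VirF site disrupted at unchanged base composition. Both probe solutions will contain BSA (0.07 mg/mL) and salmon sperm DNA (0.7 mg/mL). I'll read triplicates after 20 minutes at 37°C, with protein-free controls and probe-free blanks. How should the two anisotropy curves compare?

With protein reaching 45 μM, the thing to weigh is whether MBP-VirF will bind any DNA well enough to raise both curves. Your salmon sperm DNA amounts to roughly 1 mM base pairs, against 3 μM in the probe, an excess of about 350-fold. Nonspecific binding will therefore fall overwhelmingly on unlabelled DNA. At the highest concentration there are only about 24 competitor base pairs per protein, so that protection may weaken and the variant may rise, particularly if VirF favours AT-rich DNA. Through the low micromolar range, however, competitor is ample, and matching base composition makes this background similar for both probes.

Sticking to fluorescein is the other possibility, and competitor DNA would not prevent it. To hide recognition, though, the protein would need an affinity for the dye comparable to that for its own site. Nothing here suggests that, and any such contribution would appear equally with the variant, so it could not create a difference between them.

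I would expect the wild type to show a clear, concentration-dependent rise in anisotropy, probably over the micromolar range and approaching a plateau. The variant should start at about the same baseline and stay much lower, or be strongly shifted to the right, perhaps turning upward at the last few concentrations. That separation indicates recognition of the VirF site. Report the wild-type midpoint as an apparent affinity, since competitor DNA and the active fraction of protein both affect it.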